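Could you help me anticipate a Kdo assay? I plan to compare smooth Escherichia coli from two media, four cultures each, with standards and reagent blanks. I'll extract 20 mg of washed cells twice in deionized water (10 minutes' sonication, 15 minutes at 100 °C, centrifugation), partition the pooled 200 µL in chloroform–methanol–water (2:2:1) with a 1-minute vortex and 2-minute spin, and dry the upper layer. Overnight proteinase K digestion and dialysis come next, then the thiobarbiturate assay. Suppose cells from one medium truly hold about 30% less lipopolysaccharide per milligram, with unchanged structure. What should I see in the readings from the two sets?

The assay measures Kdo released by acid hydrolysis, using a chromophore read near 549 nm. It does not detect every Kdo residue equally, but with unchanged lipopolysaccharide structure, the colour yield per molecule is the same in both sets.

The step worth considering is recovery, since hot water and a brief partition will not collect all the lipopolysaccharide. To distort the comparison, though, they would have to recover different fractions from the two sets. Smooth lipopolysaccharide strongly favours the aqueous methanol layer and is retained during dialysis, and you are processing equal masses of washed cells carrying the same molecule. Losses should therefore be roughly proportional. For example, recovering 60% from both turns 100 and 70 into 60 and 42, preserving the ratio.

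Within the linear range of your standards, expect the lower-content cultures to give blank-corrected readings about 30% lower, or roughly 0.7 times as much Kdo per milligram of cells. If one set averages an absorbance of 0.50, the other should average near 0.35, with some scatter among the four cultures.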